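A working rule contains the properties of whatever it was developed on, and so makes anything new seem more familiar than it is. Consider warming mice to imitate fever. A chamber setting established for one strain assumes that strain's gap between air and body temperature. C58/J mice have a much larger gap, possibly through hyperactivity, and overheat. The relationship has to be measured afresh in them.

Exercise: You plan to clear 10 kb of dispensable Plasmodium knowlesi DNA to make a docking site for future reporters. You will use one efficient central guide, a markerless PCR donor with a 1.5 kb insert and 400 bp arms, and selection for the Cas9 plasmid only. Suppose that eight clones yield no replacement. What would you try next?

Solution: The tempting diagnosis, that distant arms hardly ever work, was formed in other organisms. An inherited diagnosis will exaggerate whatever was strong in its source. Those organisms correspond to the established mouse strain, and sensitivity to distance corresponds to the temperature gap. You would put the yield far too low and rebuild around two guides. Unlike the chamber, however, this system offers a useful second adjustment, which analogy alone cannot reveal.

In P. knowlesi, the edited fraction declines gradually over kilobases, and longer arms win much of it back. With 400 bp arms 5 kb away, expect about 14%, so eight clones will all be negative nearly a third of the time. With 800 bp arms, expect about 55%, treating both as rough estimates. Keep your guide, remake the donor with 800 bp arms, and measure the edited fraction after recovery. If it approaches half, test 8–12 clones.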